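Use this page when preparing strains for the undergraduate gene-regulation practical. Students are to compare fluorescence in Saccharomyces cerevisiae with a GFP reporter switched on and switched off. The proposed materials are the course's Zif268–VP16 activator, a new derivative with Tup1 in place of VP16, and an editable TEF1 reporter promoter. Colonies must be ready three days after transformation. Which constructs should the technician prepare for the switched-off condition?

1. Build the repressor from TetR and Tup1. The proposed Zif268 derivative can slow growth so severely, even when moderately expressed, that there is nothing to pick a week later. TetR–Tup1 colonies grow normally. The activator can stay, since yeast tolerates Zif268 with VP16.

2. Express the fusion from the HAC1 promoter on a centromeric plasmid, and insert four tet operators into the reporter promoter. This is one arrangement that gives more than 100-fold repression.

3. Prepare the same modified reporter with empty vector. It supplies the reference for both colony size and fluorescence.

4. Have students examine single cells. Just under one in ten will remain brighter with the plasmid-borne repressor, and a culture average would hide them.

5. Grow a further repressor culture in 50 µM tetracycline. Expression should return throughout the population, showing that the switch is reversible.

6. Rehearse the transformation before term. If colonies match the empty-vector control at three days and most cells are dim, issue TetR–Tup1 to the class.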